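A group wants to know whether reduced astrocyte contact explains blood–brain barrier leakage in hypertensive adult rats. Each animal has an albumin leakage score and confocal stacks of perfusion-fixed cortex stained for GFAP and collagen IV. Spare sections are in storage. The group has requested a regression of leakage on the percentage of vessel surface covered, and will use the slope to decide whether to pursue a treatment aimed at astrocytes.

Ordinarily, collagen IV would define the vessel surface. However, a segment enters that mask only if it stains, and the most GFAP-rich rat segments often barely stain, even in healthy, pepsin-treated tissue.

Let f be the fraction of surface missed, M its coverage, and V the coverage of the remainder. Adding the covered areas gives true coverage:

T = (1 − f)V + fM.

The mask returns V, so the shortfall is T − V = f(M − V). This is positive whenever missed segments are better covered. Hypothetically, f = 0.25, M = 80% and V = 40% give T = 50%.

Both f and M may vary with blood pressure, distorting the slope. Their values are unknown, since the evidence is slight and qualitative.

Obtaining T therefore requires an independent vessel label. Verify its continuity through GFAP-dense stretches and its preservation of GFAP. In mice, tomato lectin can fail the first requirement and fluorescent gelatin the second. Using that surface alone, compute T = 100 × area within a fixed contact distance of GFAP / total area. Regress leakage on each animal's T, then on V to see whether the decision changes.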